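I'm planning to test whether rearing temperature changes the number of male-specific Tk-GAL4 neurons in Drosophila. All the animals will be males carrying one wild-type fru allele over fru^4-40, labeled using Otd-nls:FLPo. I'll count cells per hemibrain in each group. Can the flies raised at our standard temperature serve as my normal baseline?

Yes, use those males as your baseline. The second fru allele becomes a concern when females are masculinized: for unknown reasons, fru^M/+ gives an incomplete labeled set, while fru^M/fru^4-40 gives the full one. Your animals are +/fru^4-40 males, which have the normal five to six or so cells per hemibrain. Your recombinase also lies outside fru, so the limited evidence that fru^FLP is hypomorphic doesn't affect you. Keep the labeling the same across temperatures, identify cells by position and projections, and run the comparison as planned.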